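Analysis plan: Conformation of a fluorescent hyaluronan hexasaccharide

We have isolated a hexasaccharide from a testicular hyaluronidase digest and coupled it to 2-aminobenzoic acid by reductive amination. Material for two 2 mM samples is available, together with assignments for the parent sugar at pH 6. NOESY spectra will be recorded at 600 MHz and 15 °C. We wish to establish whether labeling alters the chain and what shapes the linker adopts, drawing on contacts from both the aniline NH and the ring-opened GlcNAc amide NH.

Sample pH is the decision that most affects the restraint set, and our leading candidate is 9.4. Generic exchange rates would put it at 7.5 to 8 and predict loss of the amide above 9. However, the aniline NH probably continues to exchange through protonation in mild base, while this amide tolerates more alkali than those rates imply. The candidate value rests on one related compound and may move with buffer and temperature, so we will locate our own optimum.

1. We will dissolve the conjugate in 95% H2O/5% D2O and record 1D spectra at 15 °C at pH 6.0, 7.0, 8.0, 8.5, 8.8, 9.1, 9.4, 9.7 and 10.0. Calculated rates will not be used to shorten this series.
2. We will measure the height and width of each linker NH separately from the chain amides. Exchange at rate k contributes about k/π Hz to the width.
3. The NOESY will be collected at the pH that gives the best signal for the weaker proton. If that signal is marginal, we will lower the temperature and recheck the neighboring points.
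4. Proton and carbon shifts will be assigned at the selected pH and at pH 6. Negligible differences will support applying the structure throughout that interval. Otherwise, we will report that it may represent only the alkaline form.
5. The pH 6 shifts will be compared with those of the parent hexasaccharide, which will not be exposed to base because it could epimerize or degrade. Unperturbed residues will take their established conformations.
6. The opened residue will be fitted as an ensemble against its own NOEs and three-bond couplings, allowing for several conformers.
7. NH shifts will be measured across a temperature series. An aniline coefficient of small magnitude, around 2 to 3 ppb/K, will be read as suggesting a hydrogen bond to the ortho carboxylate.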